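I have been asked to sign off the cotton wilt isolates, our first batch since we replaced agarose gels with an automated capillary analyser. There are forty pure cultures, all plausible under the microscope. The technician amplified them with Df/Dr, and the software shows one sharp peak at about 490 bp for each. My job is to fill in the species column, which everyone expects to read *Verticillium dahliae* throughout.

The analyser measures length, but the primers still decide what gets amplified. They can make a 490 bp product from *Gibellulopsis nigrescens*, which also inhabits cotton and could pass our microscope check. A sharper peak cannot separate the two, so I will mark all forty as presumptive. I will sequence their ITS using ITS1/ITS4 and see where each falls in a tree of authenticated *Verticillium* and *G. nigrescens* references. I will sign for those that cluster with *V. dahliae*, once a properly controlled, negative A1f/A1r test excludes the hybrid *V. longisporum*.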